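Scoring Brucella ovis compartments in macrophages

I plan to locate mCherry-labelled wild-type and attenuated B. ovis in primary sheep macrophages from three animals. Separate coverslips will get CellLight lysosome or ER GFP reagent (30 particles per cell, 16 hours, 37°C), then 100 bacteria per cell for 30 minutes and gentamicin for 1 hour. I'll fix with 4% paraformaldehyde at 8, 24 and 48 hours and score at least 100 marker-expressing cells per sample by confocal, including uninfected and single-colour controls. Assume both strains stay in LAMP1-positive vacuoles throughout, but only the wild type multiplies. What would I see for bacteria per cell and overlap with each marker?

CellLight reagents are baculovirus vectors, so these macrophages will have met a virus 16 hours before they meet Brucella. The vector does not replicate in mammalian cells, but it can trigger innate responses, including interferon, that might alter uptake or killing. Both strains face the same dose and timing, however, and you are scoring marker-expressing cells for both. A modest change in activation would move their counts in the same direction. To erase the contrast it would have to stop wild-type growth or rescue the attenuated strain, and there is no particular reason to expect either. I would keep the design.

At 8 hours, expect similar, fairly low numbers of bacteria per infected cell for the two strains, assuming comparable uptake. Wild-type counts should begin rising by about 24 hours and be clearly higher at 48, with clusters in some cells. Attenuated counts should stay flat or fall. Any decline may look slower than it would by colony counts, because mCherry can remain visible for a while after a bacterium dies.

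The lysosome reagent is a LAMP1–GFP fusion, so most bacteria of both strains should be associated with it at all three times. It labels the vacuole membrane, so you will often see a green ring around a red bacterium or cluster, with yellow only where the two are unresolved. Score enclosure per bacterium, since pixel overlap will understate the association.

Association with the ER marker should stay low for both strains, with no progressive rise. The ER runs throughout the cytoplasm, so some incidental overlap is normal, especially in heavily infected cells.

The strains will therefore separate on bacteria per cell while looking alike on both markers. That would mean the wild type multiplies within a LAMP1-positive compartment, which need not be a degradative lysosome, since late endosomes and modified phagosomes also carry LAMP1.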